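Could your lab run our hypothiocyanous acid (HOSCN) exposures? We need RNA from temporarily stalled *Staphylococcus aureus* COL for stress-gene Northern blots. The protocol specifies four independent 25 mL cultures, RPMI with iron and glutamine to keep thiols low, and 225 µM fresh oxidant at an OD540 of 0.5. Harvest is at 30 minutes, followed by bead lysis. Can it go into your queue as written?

One line of the protocol selects the medium for what it ought to do to the reagent. Arguments of that kind cover only part of the system, as other components and the condition of the cells also bear on whether a dose is effective. In this case, keeping thiols low won't deliver a stall. The blots might show some induction, but they would come from growing cultures, and you could wrongly dismiss a quiet gene as having no role in arrest.

We'd like to substitute LB. Counterintuitive and unexplained as it is, COL grows through 250 µM HOSCN in supplemented RPMI, while in LB it stops for about 60 minutes at 135 µM and 120 minutes at 250 µM before resuming.

With your agreement, we'll also lower the dose to 175 µM and keep your density and harvest time. We'll plate for viable counts before treatment and at harvest, and follow the remainder of each LB culture for four hours against a buffer control, to verify both the stall and the recovery.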